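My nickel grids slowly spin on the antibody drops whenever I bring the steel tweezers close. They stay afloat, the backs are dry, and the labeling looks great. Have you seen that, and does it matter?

That's a well-known quirk of nickel grids, and it's harmless. Nickel is ferromagnetic, so the floating grid turns like a compass needle near slightly magnetized steel. With dry backs and good labeling, there's no need to change anything.

If grids start jumping to the tips or won't let go, switch to antimagnetic or titanium tweezers, or move them between drops with a platinum loop. Keep the dish away from stir plates too, as their much stronger magnets can drag grids around even when switched off.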